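Why should a sample that contains its target test negative? DNA extracted from cat faeces can retain substances that delay PCR, so that intestinal parasites go unnoticed. Washing the faeces with chloroform and methanol before extraction reduces the interference, although extracts still need checking.

Nasal swabs from sheep pose a similar problem. Their extracts can inhibit a PCR test for respiratory bacteria, possibly through abundant background DNA. Tenfold dilution uncovers additional carriers, yet may still miss most. In both cases the specimen supplies the target together with something that obstructs the enzyme, and the result errs low.

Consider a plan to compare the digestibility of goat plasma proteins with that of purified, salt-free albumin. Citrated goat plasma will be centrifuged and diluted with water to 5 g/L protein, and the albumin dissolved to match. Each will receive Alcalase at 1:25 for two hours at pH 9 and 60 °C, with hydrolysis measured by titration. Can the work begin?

Only one of these substrates arrives in its native fluid. Like the faeces and swabs, the plasma brings possible inhibitors, whereas the albumin comes clean. Any suppression would fall on the plasma alone and be recorded as a property of its proteins.

The low concentration offers little assurance. In citrated bovine plasma, dialysable components reduce measured hydrolysis by about a third even at 5 g/L. Goat plasma may well behave similarly, so the comparison needs a cleanup arm, aimed here at small water-soluble substances.

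Reserve some untreated plasma and dialyse the rest in the cold through a membrane of about 14 kDa. Replace the distilled water until its conductivity remains near 1 µS/cm, then determine protein again. If it is now 40 g/L, for example, dilute eightfold and add 0.2 g/L of enzyme. Digest both preparations to measure the effect of dialysis, and compare the albumin with the dialysed one.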